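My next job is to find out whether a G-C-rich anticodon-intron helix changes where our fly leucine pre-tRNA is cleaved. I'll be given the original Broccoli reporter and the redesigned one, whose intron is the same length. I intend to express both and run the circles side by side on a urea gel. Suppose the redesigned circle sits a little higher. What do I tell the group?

The natural first move is to size it against the ladder and blame a moved cut. But another helix mutation in this reporter slows the circle without altering its junction, so height can't decide this.

I need cDNA from both constructs, PCR with outward-facing primers, and junction sequences aligned to their own precursors. If there are doublets, I'll test each band before saying they share a junction. Added exon bases or missing intron bases will mean mapping new boundaries. With matching junctions, I'll tell the group that the shift is unexplained and I detected no change in cleavage sites.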